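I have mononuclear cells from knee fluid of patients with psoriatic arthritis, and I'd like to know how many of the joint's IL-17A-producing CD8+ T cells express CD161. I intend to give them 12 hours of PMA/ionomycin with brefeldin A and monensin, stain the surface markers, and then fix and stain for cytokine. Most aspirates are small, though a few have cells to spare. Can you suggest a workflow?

Strongly stimulated T cells lose much of their surface CD161, apparently by taking it inside, and antibody applied after permeabilization recovers at least part of that signal. Your proposed order would therefore understate the CD161+ contribution to IL-17A production.

Limit the first stain to viability, CD3 and CD8. After fixing and permeabilizing with a Foxp3 kit, block Fc receptors. Then give anti-CD161 and anti-IL-17A together in permeabilization buffer for 30 minutes at 4°C. Choose DX12, which recognizes CD161 after this treatment. Finish with two washes in the same buffer, and gate against a permeabilized fluorescence-minus-one tube.

Within live CD8+ T cells, your answer is the CD161+ IL-17A+ count divided by the whole IL-17A+ count. Describe it as covering both surface and internal CD161.

The size of the bias is uncertain, so use your larger aspirates to try both orders with and without stimulation. The later stain should narrow the gap between stimulated and unstimulated frequencies. In unstimulated cells, a drop after permeabilization suggests epitope damage, while a rise suggests background or an existing internal pool.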